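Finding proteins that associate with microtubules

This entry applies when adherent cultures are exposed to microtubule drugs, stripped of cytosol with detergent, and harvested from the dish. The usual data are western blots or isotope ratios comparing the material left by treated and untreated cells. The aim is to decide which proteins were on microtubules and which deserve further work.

Most people first look for weaker bands after nocodazole, assuming that everything else in the residue holds steady. That background also responds. While tubulin drops, dynein, dynactin, BICD2 and LIS1 can climb, apparently because they collect on the nuclear envelope, which survives detergent. Read every result as:

Net change = gain on other retained structures − loss from microtubules.

1. Establish the dose by tubulin staining, beginning with 6 µM nocodazole for one hour. Some stable microtubules will persist. Prepare vehicle and taxol (6 µM, 30 minutes) dishes for comparison.
2. Release cytosol for five minutes at 4°C using 100 mM PIPES pH 6.9, 5 mM MgCl2, 1 mM EGTA, 30% glycerol and 0.1% each of NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol. This preserves microtubules. Recover the residue in 8 M urea.
3. Verify depletion with tubulin and either EML4 or MAP4. Never use dynein to check loading or microtubule loss, because its rise would distort ratios or make a good preparation look faulty.
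4. For a screen, combine labelled residues equally and obtain normalised log2(drug/vehicle) values across replicates. Sort by nocodazole depletion and test sliding windows of ten for microtubule annotation enrichment. Stop where it is absent for ten windows running, since the ranking has ceased to be informative.
5. Classify losses as possible microtubule association and gains as possible relocation, particularly when partners rise together. Do not demand taxol enrichment, because taxol displaces MAP4 and EB3. Flat or rising signals cannot exclude binding, as weak binders wash off.
6. Locate each candidate by imaging treated and control cells before and after extraction, because a band cannot identify the retaining structure. For gains, examine the nuclear rim first.

The fractionation pattern comes from a single human line, and partner relocation is partly inferred. Measure the rise by blotting your own cells, since cell type and cycle stage may matter.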